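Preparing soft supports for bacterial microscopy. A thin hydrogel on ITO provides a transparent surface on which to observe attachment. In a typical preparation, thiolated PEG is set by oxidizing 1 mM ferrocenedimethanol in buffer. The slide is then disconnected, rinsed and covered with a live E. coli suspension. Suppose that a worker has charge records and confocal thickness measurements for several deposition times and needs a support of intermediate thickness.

Read the required charge from the existing plot of thickness against Q = ∫I dt, and deposit to that value with the same solution, potential and electrode area. Confirm the thickness on one rinsed slide.

Charge becomes misleading when live cells are present during crosslinking. They probably divert oxidized mediator, so below about 2 mM extra time adds little gel. Here the bacteria arrive after the support has formed and cannot compete during deposition. Ordinary interpolation is therefore appropriate, and there is no reason to raise the mediator above 1 mM.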